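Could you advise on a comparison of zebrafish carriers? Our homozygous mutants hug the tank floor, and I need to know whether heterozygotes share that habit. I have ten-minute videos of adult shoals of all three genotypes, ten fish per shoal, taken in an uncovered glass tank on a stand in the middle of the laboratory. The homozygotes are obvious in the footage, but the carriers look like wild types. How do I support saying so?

The usual approach is to compare depth between genotypes in a single arrangement. Its weakness appears when that arrangement is a sheltered chamber, which can suppress bottom-dwelling while the controls look perfectly normal. Your tank had an open view of the laboratory, and the homozygotes displayed the habit there, so that concern does not apply. Go ahead with the ordinary analysis.

Score the videos blind to genotype, and reduce each shoal to its mean occupancy of the upper, middle and lower thirds. Before calculating any contrasts, decide how much extra time at the bottom would matter biologically. Then estimate the carrier mean minus the wild-type mean, with a confidence interval based on the number of shoals. Show the homozygote contrast beside it for scale.

If the carrier interval excludes your chosen margin, write that heterozygotes showed no meaningful bottom-dwelling in a tank open to the room. If it includes the margin, the result is inconclusive, and the present variance will tell you how many shoals a repeat needs.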